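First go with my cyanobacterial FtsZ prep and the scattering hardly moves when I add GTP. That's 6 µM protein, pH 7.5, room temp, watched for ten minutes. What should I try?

Try more protein, warmer, for longer: 12 to 15 µM at 30 °C for 30 to 60 minutes. Cyanobacterial FtsZ can assemble much more slowly than the E. coli protein, and 6 µM may be near its critical concentration, so I wouldn't blame the prep yet.

Use 50 mM HEPES pH 7.5, 100 mM KCl and 5 mM MgCl2, making sure the salt is potassium, since sodium is a poor substitute. Clear the protein at 100,000 g for 15 minutes in the cold, record a baseline at 350 nm, then add 2 mM fresh, neutralized GTP. Run GDP as the control. If that stays flat, try 300 mM KCl and, separately, MES pH 6.5 with 10 mM MgCl2.

You may also have filaments already, because single protofilaments scatter weakly. Negative-stain EM of the GTP and GDP samples settles that most directly. Otherwise, add 10 mM CaCl2 to encourage bundling and look for GTP-dependent pelleting at about 250,000 g for 20 minutes. Include a protein-free blank if you read scattering with calcium, as it can precipitate with nucleotide.

If everything is negative, measure GTPase activity with malachite green, allowing an hour since turnover may be slow. With no activity either, check for aggregation by gel filtration and remove any tag. Borrowed E. coli FtsZ makes a useful positive control throughout.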